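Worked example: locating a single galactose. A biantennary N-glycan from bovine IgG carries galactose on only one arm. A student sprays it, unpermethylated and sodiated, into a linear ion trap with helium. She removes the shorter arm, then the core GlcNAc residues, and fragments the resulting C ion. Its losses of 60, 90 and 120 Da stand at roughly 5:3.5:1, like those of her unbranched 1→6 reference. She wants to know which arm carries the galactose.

An unbranched reference misleads when the final cleavage takes the 3-arm off a 3,6-branched mannose. That route shifts the 1→6 pattern to about 4:6:1, and the leading 90 Da loss can be mistaken for evidence of a 1→3 linkage.

Here, however, the core came off last, so the ordinary reference applies and the student can compare the spectra directly. They match, and the 90 Da loss is far from the fivefold dominance required for 1→3. She assigns the galactose to the 6-arm, with no correction needed.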